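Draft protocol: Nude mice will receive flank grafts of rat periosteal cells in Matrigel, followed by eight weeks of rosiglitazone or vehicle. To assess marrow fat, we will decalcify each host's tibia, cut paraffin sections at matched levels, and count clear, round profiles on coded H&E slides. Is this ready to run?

Comments: Observer bias is the obvious concern, but the slides are coded.

The plan does identify cells by the holes that they leave, which overcounts them whenever other material leaves similar holes. Inside Matrigel grafts, spaces that are probably residual gel can pass for fat, and need perilipin and lipid stains. That confusion requires gel in the tissue being scored. Here the gel is in the flank and the sections come from the tibia, where counting adipocyte outlines is standard. The cells around them are native marrow, so there is no implant infiltrate to exclude either. Proceed as drafted.

1. Fix, decalcify and embed all tibiae alike.
2. Count adipocyte profiles on H&E in the same region of each bone.
3. Divide by marrow area and compare the groups, with each mouse as one replicate.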